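Read hastily, a larger brain-scan response in tinnitus patients looks like a settled fact about tinnitus. But in one small auditory nucleus, the excess seen with hand-drawn outlines can disappear with a template outline. The choice can affect patients more than controls, and nobody knows why. My note on this is that an interval computed under one method omits the uncertainty of choosing that method.

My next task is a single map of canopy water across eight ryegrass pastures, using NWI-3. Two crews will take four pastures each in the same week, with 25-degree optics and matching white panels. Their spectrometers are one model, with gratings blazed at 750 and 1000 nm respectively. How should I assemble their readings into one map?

Each crew's precision will be judged inside one way of measuring, so anything peculiar to that way stays invisible. The grating is my outline, and an offset would paint one crew's pastures too dry, though I can't say whose. The evidence is thin and from wheat, so for ryegrass this is a suspicion. Imagers can redraw outlines on stored scans, whereas I must collect my second measurement in the field.

A white panel doesn't guarantee that different optics give the same 970 nm index. The crews will therefore first read the same patches simultaneously, lush to parched, matching height, view, panel and smoothing. I'll choose one unit as reference and convert the other by the mean paired difference, or by Deming regression if differences trend. I'll test that on held-out patches, then map only contrasts larger than the calibration and sampling uncertainty together.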